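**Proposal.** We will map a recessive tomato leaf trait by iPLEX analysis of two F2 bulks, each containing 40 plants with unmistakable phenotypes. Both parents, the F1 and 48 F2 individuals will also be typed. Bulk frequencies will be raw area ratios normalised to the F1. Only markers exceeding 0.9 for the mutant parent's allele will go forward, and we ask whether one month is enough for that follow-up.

**Review.** Misclassified plants often spoil bulks, but your clear phenotype makes that unlikely. My concern is that the shortlist uses a threshold near the end of a scale calibrated only at its centre. When a missing component still registers something, even a pure sample cannot reach the end.

At linked markers your mutant bulk will be almost homozygous, yet iPLEX often gives the absent allele some area, probably from baseline noise. A homozygote can average near 0.75. You could discard your best marker and have nothing to spend the month on.

Please add an analysis step before scheduling. For individuals and bulks alike, subtract each peak's area uncertainty from its area, exclude assays whose corrected sum is under about 3, and set remaining negatives to zero before calculating proportions. This can tighten homozygotes markedly and leave heterozygotes nearly unchanged, but support is limited, so plot both versions. Then map each marker's AA, AB and BB means to 0, 0.5 and 1, interpolate the bulks, and size the follow-up from the markers that pass on that scale.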